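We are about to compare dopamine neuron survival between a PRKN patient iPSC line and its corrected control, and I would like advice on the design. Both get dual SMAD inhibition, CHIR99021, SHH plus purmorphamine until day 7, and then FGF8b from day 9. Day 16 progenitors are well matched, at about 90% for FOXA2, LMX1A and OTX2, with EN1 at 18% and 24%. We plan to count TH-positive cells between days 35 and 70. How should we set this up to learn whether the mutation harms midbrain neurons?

Work on the progenitors before starting the survival runs. With EN1 this low, many of the TH cells you count may lack the identity you want to study. Matching on FOXA2, LMX1A and OTX2 gives false comfort, since they plateau while midbrain specification is unfinished. Your day 7 purmorphamine stop is a plausible cause, alongside WNT and FGF8 settings. Continued exposure can lift EN1 considerably while leaving those percentages where they are.

1. Induce each line in Neurobasal/B27 with 100 nM LDN193189, 10 µM SB431542 until day 5, and about 0.8 µM CHIR. Set CHIR so that OTX2 transcripts fall a little and GBX2 stays off.
2. Introduce 2 µM purmorphamine and 100 ng/mL SHH on day 1, 100 ng/mL FGF8b on day 9, and 7 µM CHIR on day 11. Maintain them through day 16.
3. Alongside, grow identical wells that lose only purmorphamine on day 7. Do this in at least three differentiations per line, as the evidence for extension is slim and your lines may respond differently.
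4. Stain all wells on day 16 and calculate EN1/LMX1A double-positive cells over total nuclei. Bulk RNA cannot tell you this proportion.
5. Pick the duration that repeatedly maximizes it while sparing FOXA2 and OTX2. Leave any tuning of harvest day or the CHIR boost for separate runs.
6. Verify OTX2 co-expression and low GBX2 and KROX20, so that you are not mistaking hindbrain EN1 for a gain.
7. At day 35, confirm that TH neurons still carry EN1 and FOXA2.

Then run the survival experiment with both genotypes side by side on the chosen schedule. Count TH/EN1/FOXA2 triple-positive neurons as well as total TH cells, blind to genotype, and express later counts relative to day 35 sister wells. Treat each differentiation as one replicate, and report its starting EN1 fraction so that readers can distinguish a patterning difference from neuronal loss.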